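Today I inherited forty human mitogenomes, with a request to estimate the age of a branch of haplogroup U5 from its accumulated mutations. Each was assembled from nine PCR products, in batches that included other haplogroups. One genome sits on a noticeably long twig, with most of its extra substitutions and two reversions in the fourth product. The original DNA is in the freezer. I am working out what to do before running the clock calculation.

Normally I would repeat product four and trust whatever reproduced, but that leaves the source of the other eight untested. Although four is the likelier intruder, it could be the only authentic piece, and this person might not belong in my U5 calculation at all.

I will amplify all of four afresh from the frozen DNA, together with another product carrying U5 markers, and classify them separately. If only four changes, I replace it. If the U5 markers disappear, I redo the whole genome. Dating waits until both sides agree.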